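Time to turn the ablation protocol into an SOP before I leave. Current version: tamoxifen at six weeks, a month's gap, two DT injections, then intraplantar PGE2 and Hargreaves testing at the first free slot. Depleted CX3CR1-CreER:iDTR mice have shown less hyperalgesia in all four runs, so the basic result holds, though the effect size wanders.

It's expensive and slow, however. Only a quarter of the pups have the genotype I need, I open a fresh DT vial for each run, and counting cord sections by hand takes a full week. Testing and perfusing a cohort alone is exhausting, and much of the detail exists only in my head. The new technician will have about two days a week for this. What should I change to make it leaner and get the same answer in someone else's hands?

The most important change is to replace "first free slot" with PGE2 and testing on day 3, counting the last DT dose as day 0. DT also kills DRG macrophages, which can promote pain themselves. Their numbers recover by about day 3, while spinal microglia remain largely absent through day 4. A drifting interval is the likeliest reason your effect size wanders, so plot your four runs against it, bearing in mind that earlier tests may overstate the microglial contribution. Book the rig before injecting.

The window may vary with regimen, so confirm it once by staining cord, DRGs and paw skin before DT and on days 2, 3 and 4, with about six mice per point. Choose the earliest day with DRG and skin counts near control and the cord still depleted, then check that your PGE2 effect holds there.

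Run small, balanced batches of six to eight mice, with batch included in the analysis. A colleague could give the DT and code the cages, leaving the technician blinded, with one day for testing and perfusion and one for histology. Get a second pair of hands for perfusions.

For breeding, cross CreER homozygotes with iDTR heterozygotes. Half the pups will be experimental and half littermate controls, all with one working Cx3cr1 copy, and all should get tamoxifen and DT. Making both parents homozygous gives only double heterozygotes, but then you need separate controls for DT itself. Keep the month's gap, which spares circulating monocytes and paw skin macrophages, though not those in the DRG.

Reconstitute one DT lot, freeze single-use aliquots at minus 80, and confirm depletion whenever the lot changes. Aliquot the PGE2 too.

Replace hand counting with a Fiji or QuPath script on three to five lumbar sections per mouse, using fixed imaging settings and validating it against your old counts. Bank cord, DRGs and paw skin from everyone. Once selective depletion is reliable, staining all three in a random few per batch is enough.

Write down the Hargreaves details, including 30 to 60 minutes of habituation, glass temperature, a beam giving baselines near 10 seconds, a 20 second cutoff, and your exact PGE2 dose and test times. Film yourself injecting and calling withdrawals.

Before you leave, have the technician run a batch from the SOP alone while you watch silently, and add an answer for every question that comes up. Agree on pass criteria for baseline latency, control hyperalgesia, spinal depletion and DRG recovery, so that they can recognize a failed run without you.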